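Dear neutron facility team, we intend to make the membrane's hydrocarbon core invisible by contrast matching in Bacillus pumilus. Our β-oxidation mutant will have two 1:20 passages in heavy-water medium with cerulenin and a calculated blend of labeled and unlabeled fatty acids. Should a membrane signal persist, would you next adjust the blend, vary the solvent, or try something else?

Before either adjustment, we'd question the step that equates what goes into the flask with what ends up in the cell. Serial dilution delivers its promised purity only when the old material has stopped being produced. For B. subtilis in similar medium, clearance and adaptation run to five to eight passages, perhaps because some synthesis survives the drug. If your organism is similarly slow, native chains could shift the match point, to the extent that their deuteration differs from your blend's, and you would be tuning your blend to a membrane that is still changing.

Please send us a pellet from every passage for GC/MS, and be prepared for eight or more. Verify the cerulenin throughout with a matching culture that lacks fatty acids and should stay clear. Continue until native species fall within your contrast tolerance. Then recalculate the blend from the abundances measured at harvest, since cells choose their own ratio of chains.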